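Picture a thin fringe of fungus turning yellow where it faces a bacterial colony across the agar. Grow that fungus densely and you can hardly see the colour, possibly because the bacterium's chemical signal is divided among too many cells. You might decide that nothing crosses the gap.

Now take a test strip that captures and detects with the same antibody. Add more detector and the line can fade, probably because the target has no sites left for capture. In both cases, demand on a fixed supply makes something real look absent.

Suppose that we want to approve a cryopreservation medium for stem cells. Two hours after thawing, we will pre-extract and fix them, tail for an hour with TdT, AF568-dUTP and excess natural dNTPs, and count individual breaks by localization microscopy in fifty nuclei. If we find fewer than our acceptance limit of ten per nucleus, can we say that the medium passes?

Our fixed supply, like the signal or the capture sites, is what TdT can add during that hour. The natural nucleotides are the extra demand. They appear to be incorporated much faster than the dye, probably leaving some tails entirely unlabelled. The error runs towards passing, so we could approve a damaging medium.

Ordinary TUNEL conditions lose single breaks, and unlike the strip, this assay needs its label in excess. Use 50 µM dye-dUTP against 10 µM total dNTPs, for about 12 hours at 37 °C in a dark, humid chamber. Check that counts plateau while no-TdT controls stay low. Since absolute detection efficiency remains unknown, define acceptance against unfrozen and deliberately damaged cells labelled alongside.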